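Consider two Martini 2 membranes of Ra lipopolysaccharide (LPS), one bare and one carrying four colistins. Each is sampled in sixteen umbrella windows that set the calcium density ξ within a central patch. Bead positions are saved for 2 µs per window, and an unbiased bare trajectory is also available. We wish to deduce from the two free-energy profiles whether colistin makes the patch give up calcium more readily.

After unbiasing, F(ξ) = −RT ln P(ξ) reflects whichever states were sampled. Depletion can freeze Martini 2 headgroups, and colistin advances that onset, so the profile difference can include freezing and even change sign.

A frozen bead stays near its mean position. Its time-averaged density therefore peaks sharply, and its fluctuation, √⟨|x − ⟨x⟩|²⟩, shrinks.

Hence, over equal intervals in every window, map calcium, core sugars and especially headgroup water, and measure lipid A phosphate fluctuations against the unbiased trajectory. As a precaution, compare profiles only where both membranes remain mobile.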